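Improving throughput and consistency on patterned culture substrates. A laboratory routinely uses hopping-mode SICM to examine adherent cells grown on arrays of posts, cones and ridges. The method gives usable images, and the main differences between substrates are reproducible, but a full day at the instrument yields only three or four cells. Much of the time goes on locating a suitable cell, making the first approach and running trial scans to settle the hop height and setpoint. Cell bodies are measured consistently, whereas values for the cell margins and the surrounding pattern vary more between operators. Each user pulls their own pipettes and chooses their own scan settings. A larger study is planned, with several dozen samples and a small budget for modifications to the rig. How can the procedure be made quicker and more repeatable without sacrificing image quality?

The biggest gain should come from standardising pipettes and fixing one protocol per substrate, which removes most trial scans and much of the operator variation.

- Pull pipettes in batches with one program, accepting a narrow resistance range, such as 90 to 110 MΩ in PBS. Tip shape matters most at margins and between posts.
- Establish presets once. Start with a 0.3 to 0.5% current drop and a hop height 1 to 2 µm above the tallest abrupt step, and use the fastest fall rate that leaves heights unchanged. If any cones are needle-sharp, check their heights against SEM, since near-vertical walls may block too little current to register without a tilted approach.
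- Spend the budget on a camera and keyed sample holder, with reflected light for opaque substrates. Mark the substrates and map cells beforehand, choosing them by a set rule.
- Record the surface position, drive quickly to about 100 µm above it, allowing for pipette length and sample thickness, and finish under feedback.
- Take a coarse survey, then scan only the necessary regions finely. Use adaptive hop height and resolution if available.
- Analyse with one script, levelling on exposed floor and defining margins identically.

Before starting, have each operator scan the same fixed cell. If margins still disagree, swap raw files to separate acquisition from analysis differences. Scan a reference grid daily and spread substrate types across operators and days. If live dynamics aren't needed, fixed samples simplify scheduling, once shrinkage has been checked.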